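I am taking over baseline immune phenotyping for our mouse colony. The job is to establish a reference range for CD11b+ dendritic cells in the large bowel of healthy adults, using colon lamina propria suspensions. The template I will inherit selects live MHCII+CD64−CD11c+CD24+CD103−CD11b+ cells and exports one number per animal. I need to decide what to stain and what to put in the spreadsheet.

One number would mix three populations. Macrophages lacking CD64, F4/80 and CD88 sit inside this gate, so the template counts them as dendritic cells. They carry CD14, but I can't simply dump CD14, because some real dendritic cells carry it too. CD26 tells those two apart. I'll stain both markers together, include a CD26 isotype control and plot them within the final gate. Every mouse gets three columns: CD14−CD26+ conventional dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages. Only the first two will go into my dendritic cell total.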